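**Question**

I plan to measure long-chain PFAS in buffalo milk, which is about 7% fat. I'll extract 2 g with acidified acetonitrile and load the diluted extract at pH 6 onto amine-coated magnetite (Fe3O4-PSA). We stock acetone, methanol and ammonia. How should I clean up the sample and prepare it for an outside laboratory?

**Best answer**

You are choosing what to throw away, and any target resembling the waste can leave with it. Software that separates parental genome copies likewise clips off unaligned ends, losing genuine genes.

Here, washing fat off loaded particles with acetone would also remove PFAS, making your milk look cleaner than it is.

Don't borrow the wash-then-base routine of weak anion-exchange cartridges. Acetone alone elutes these particles, and ammoniated methanol afterwards probably collects only the remainder. Deal with fat first, by holding the extract at −20 °C for an hour and filtering. After loading, sonicate in 2 mL of acetone for 30 seconds, and ship that acetone in polypropylene vials without PTFE liners.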